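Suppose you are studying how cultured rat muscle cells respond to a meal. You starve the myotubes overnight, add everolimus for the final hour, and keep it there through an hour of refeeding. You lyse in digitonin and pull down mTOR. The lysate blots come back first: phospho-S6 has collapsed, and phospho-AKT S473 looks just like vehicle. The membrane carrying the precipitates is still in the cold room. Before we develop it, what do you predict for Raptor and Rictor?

You should predict that both may fall. It is tempting to exempt Rictor, because brief rapalog treatment is famously selective for mTORC1. But that selectivity describes signaling. Phospho-AKT reflects kinase activity, phosphatases and feedback, whereas your pull-down shows what stayed attached through extraction. Two hours of everolimus can lower Rictor recovery without moving phospho-AKT. The reverse happens too: sapanisertib can suppress phospho-AKT and leave the partners attached.

So never treat Rictor as your constant. In each lane, divide each partner by the precipitated mTOR, then divide the drug ratio by the vehicle ratio. Use about four or more matched biological replicates, since one blot can hide a modest drop. Include starved cells, because refeeding itself can raise Rictor recovery, and the drug might merely block that rise. Confirm with a reciprocal pull-down.

If Rictor falls, write "reduced recoverable association." Weakened complexes may have separated during lysis, so you have not shown dissociation in living muscle cells. The detailed evidence comes from one mouse fibroblast line in digitonin, which makes this a prediction to test in your myotubes.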